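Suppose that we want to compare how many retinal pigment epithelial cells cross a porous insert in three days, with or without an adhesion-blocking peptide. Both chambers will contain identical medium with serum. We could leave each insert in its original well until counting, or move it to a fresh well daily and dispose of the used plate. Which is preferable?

A fading attractant gradient would normally favour daily transfers, but this design has no gradient to maintain. Each transfer does, however, discard whatever a surface has released, so weakly held material goes unrecorded. An acetone wash can similarly carry fluorinated pollutants off amine-coated particles, probably by disrupting hydrophobic binding, leaving little to measure.

The used wells are our washes. If the peptide makes cells let go after crossing, it will appear more inhibitory than it is.

Keep the original wells and count their contents. Carcinoma cells can cross and drop into the well during long assays, and this count will show whether retinal cells do too. Count viable floaters, fix the floor with 70% ethanol, and score about eight fields. Scale floor and underside counts to their respective areas, add the floaters, and compare those totals.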